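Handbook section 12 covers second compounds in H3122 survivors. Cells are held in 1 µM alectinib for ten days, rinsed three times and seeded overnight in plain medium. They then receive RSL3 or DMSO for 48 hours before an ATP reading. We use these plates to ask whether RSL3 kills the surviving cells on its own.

1. Blot phospho-ALK and total ALK from matched DMSO wells at dosing and readout, because ALK can stay suppressed in plain medium.
2. Include untreated parental cells and survivors kept on alectinib, since their phospho/total ratios define active and inhibited ALK.
3. If suppression persists, report "sensitive in inhibitor-free medium one day after washout", because RSL3 may effectively be acting in combination.
4. Sample later days, since recovery timing is poorly known. At the earliest recovery, test RSL3 with and without alectinib, and recheck tolerance, which fades off drug.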